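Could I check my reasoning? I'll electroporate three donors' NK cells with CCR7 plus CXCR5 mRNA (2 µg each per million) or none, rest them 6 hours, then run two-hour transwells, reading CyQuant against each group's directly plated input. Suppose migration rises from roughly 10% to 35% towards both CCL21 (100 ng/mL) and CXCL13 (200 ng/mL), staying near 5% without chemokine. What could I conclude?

The obvious reading is that the mRNAs supply working receptors and the cells now follow both chemokines. Subtracting background, chemokine-dependent migration goes from about 5% to 30% of input, roughly a sixfold gain.

What could undo that? I'd wonder whether carrying 4 µg of mRNA changes the cells' health or their own receptors, regardless of what it encodes. Both groups get the pulse, though, and each is read against its own input, so unequal cell recovery largely divides out. For viability to turn 10% into 35%, the loaded cells would need over three times the live fraction of the controls, whereas any mRNA toxicity should push the other way. Healthier or generally more motile cells should also cross more often without chemokine, and that stays at 5%.

As for native receptors, a little CCR7 on some NK cells could contribute to your baseline. But RNA loading alone would have to induce strong responses to both ligands within about eight hours, including through CXCR5, which most blood NK cells barely express. That is far less plausible than translation of the two messages you just delivered, which fits the timing well.

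So the obvious reading holds. Provided the rise appears in each of the three donors, you can conclude that co-delivering CCR7 and CXCR5 mRNA increases NK migration towards both CCL21 and CXCL13 in vitro, about 3.5-fold at these doses, six hours after electroporation.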